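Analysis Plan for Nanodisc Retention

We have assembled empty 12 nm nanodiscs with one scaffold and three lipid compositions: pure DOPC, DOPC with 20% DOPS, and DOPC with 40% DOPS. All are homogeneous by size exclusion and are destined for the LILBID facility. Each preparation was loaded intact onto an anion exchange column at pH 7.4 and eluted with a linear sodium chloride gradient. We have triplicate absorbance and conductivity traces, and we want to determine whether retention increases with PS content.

Analyze retention directly against the fraction of anionic lipid, expecting discs with more PS to elute at higher salt.

That expectation would be unsafe if retention meant the lipids left on scaffold monomers after laser disruption. In such LILBID spectra, DOPS has no advantage over DOPC, perhaps because the scaffold mostly contacts acyl chains. Our traces record whole discs binding to a positively charged resin in solution. Their headgroups face the resin, so the usual charge argument applies.

For each run, we will locate the main peak at 280 nm and read the conductivity at its apex, correcting for the volume between detectors. We will plot this conductivity against the nominal percentage of DOPS, showing every replicate along with the mean and standard deviation. Pure DOPC discs will serve as the baseline because the scaffold carries its own negative charge.

Peak fractions will be rechecked by size exclusion to confirm that the discs survived. A consistent rise that exceeds the variation between runs will be attributed to increasing surface charge.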